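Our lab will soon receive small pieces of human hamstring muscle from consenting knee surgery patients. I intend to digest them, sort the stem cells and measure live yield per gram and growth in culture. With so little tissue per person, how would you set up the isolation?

Test SB202190 plus SP600125 before committing to plain buffers. Mouse muscle stem cells activate p38 and JNK during dissociation, and this pair improves their recovery and growth, possibly partly through other targets, so avoid substitutes. The drugs' benefit in humans is unsettled.

Halve several biopsies, keeping digestion and gates identical. Give one half 10 µM SB202190 and 2.5 µM SP600125 from digestion through sorting, with one-tenth strength for collection and washes. Give the other matched DMSO. Compare live yield per gram and day-4 counts from equal, drug-free platings. Keep the drugs if they consistently help.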